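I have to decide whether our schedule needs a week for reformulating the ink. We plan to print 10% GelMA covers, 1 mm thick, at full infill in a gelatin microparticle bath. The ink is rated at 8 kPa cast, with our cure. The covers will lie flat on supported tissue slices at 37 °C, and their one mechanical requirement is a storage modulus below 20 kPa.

I'm judging one class of object by another's numbers, which tends to hide real differences. Software trained on eye and chick membrane vessels can similarly invent branches in wide skin vessels, possibly through unfamiliarity. Here the cast rating could be far too high: bath prints can be over sixteen times softer, probably from pores left by melted particles.

Could that reverse my decision? It would need a minimum stiffness to fall below, and I have only a ceiling. The casting already passes, and softening widens the margin. I'll accept the ink on its cast rating, omit the reformulation week and book the printing.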